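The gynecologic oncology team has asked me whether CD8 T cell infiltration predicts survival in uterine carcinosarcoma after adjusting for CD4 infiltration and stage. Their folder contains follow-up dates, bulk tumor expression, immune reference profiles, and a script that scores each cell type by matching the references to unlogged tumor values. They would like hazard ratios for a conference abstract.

My hazard ratios will inherit any error in those scores. If the script artificially raises CD8 while lowering CD4, I could report opposite prognostic effects that really reflect a few overexpressed genes. Nonnegative least squares on unlogged values can do this because huge residuals control how two similar references divide their shared signal. Filtering high genes in the references misses those that soar only in tumors.

Before touching survival, then, I will confirm how the script fits and correlate the two scores. A Pearson r ≤ -0.3 means taking the top-expressed signature gene from each tumor, pooling those names, and excluding the pool from both the tumor and reference matrices. I will rerun the fit and keep pruning this way until r > -0.3. Only the refitted scores enter the Cox model.

I must verify that few genes went and subset markers survived, and record the exclusions and both correlations. The cutoff is a rule of thumb, so confirmation needs CD4 and CD8 staining. Should pruning fail, the abstract can address only combined T cells.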